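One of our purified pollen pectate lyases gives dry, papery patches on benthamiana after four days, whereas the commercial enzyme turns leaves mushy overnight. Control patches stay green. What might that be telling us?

My best bet is that your enzyme triggers plant cell death with little maceration. Dry, papery patches resemble a hypersensitive response, possibly provoked by the pectin fragments it releases. Pollen lyases are thought to loosen walls locally, so limited digestion would make sense.

It could also simply be weaker, injuring cells slowly enough that the tissue dries out. Your infiltration buffer may be holding it back, since pectate lyases differ widely in pH optimum and can barely macerate far from it. Less likely, the leaf is reacting to the protein itself or a purification contaminant.

First, assay both enzymes on polygalacturonate at 235 nm from about pH 4 to 10, including 5.5, since the apoplast is much more acidic than most lyase assays. If your buffer suits either poorly, dialyse that enzyme into one at its optimum, avoiding phosphate, which precipitates calcium. Then match them by activity and infiltrate tenfold dilutions side by side, each with its own buffer control, as acid or alkali alone can injure leaves. If dilute commercial enzyme also gives papery patches, dose probably explains it. If the difference persists, suspect different substrate preferences or products.

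The most informative control is a folded, catalytically inactive mutant. If it leaves the patch green, the damage requires pectin cleavage. If it still kills, a mock purification from empty vector cells will help separate protein recognition from contamination. Boiled enzyme is quicker, but some elicitors survive boiling.

Score ion leakage and defence gene expression over the first two days, before the tissue dries. Also float leaf discs on each enzyme overnight with about 0.5 mM calcium chloride, which reveals softening without drying to disguise it. Try both the original and optimal buffers to see whether pH matters for yours.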